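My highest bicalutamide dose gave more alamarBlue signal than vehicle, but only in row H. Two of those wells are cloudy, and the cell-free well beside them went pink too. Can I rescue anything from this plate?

Possibly the other rows, but not row H. Cloudy wells and a pink cell-free well point to microbial contamination, since bacteria and yeast reduce alamarBlue too. Bicalutamide can precipitate at high doses, but that wouldn't explain the pink blank.

1. Look at row H and its neighbours at 20x to 40x. Motile specks or budding cells confirm contamination, whereas crystals suggest precipitation. If you see no microbes, cells may have been carried into the blank.
2. Exclude all of row H, including any controls, and record why.
3. Keep the other rows if they look clean, their blanks stayed blue and their vehicle replicates agree. Recalculate using only clean blanks and vehicle wells.
4. Treat the result as provisional. If the top dose was only in row H, that point is lost, and if contamination is scattered elsewhere or no clean controls remain, repeat the plate.

Photograph it, then seal and discard it, and check the parent flask. Trouble confined to one row suggests a tip, reservoir or dilution tube, so make fresh drug dilutions and use fresh medium and a new dye aliquot. Incubating the old reagents separately in antibiotic-free medium for two days may reveal the source.

Next time, fill the perimeter with sterile PBS and include a cell-free top-dose well to check for precipitation and dye interference.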